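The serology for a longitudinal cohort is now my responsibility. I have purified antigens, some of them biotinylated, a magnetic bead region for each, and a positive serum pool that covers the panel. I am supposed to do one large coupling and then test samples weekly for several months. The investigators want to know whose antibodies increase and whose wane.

Those trends only mean something if my beads stay the same. In the fridge, fragile antigens could creep upward or downward, particularly on avidin, and rescaling whole plates would not rescue both. One freeze-thaw is generally tolerated, so my priority is getting single-use tubes to −80°C immediately after coupling, loading and blocking.

Ordinary buffer will do: PBS at pH 7.4, 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. For each region, I'll dispense wells × 500 beads plus a quarter extra, make spares and shield everything from light.

One set stays at 4°C so that, 24 hours later, I can compare it with a thawed set using triplicate dilutions of my pool. I want superimposed curves and between-condition CVs generally below 10%. Antigens that miss will get small, fresh couplings.

Every week I'll thaw, resuspend and mix one tube per region, refreezing nothing. I'll stop at six months, although that limit has no published time course behind it. Freshly thawed control on each plate, tracked per antigen in its linear range, should reveal earlier trouble.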